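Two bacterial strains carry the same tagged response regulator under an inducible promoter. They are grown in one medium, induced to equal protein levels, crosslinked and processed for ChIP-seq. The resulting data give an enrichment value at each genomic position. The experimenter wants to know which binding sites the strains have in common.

Enrichment arises from occupancy, and occupancy depends on two protein pools. With abundance T and phosphorylated fraction f, these are fT and (1 − f)T. Matching T fixes neither, because f can differ about fivefold between strains. If the forms favor different sites, either strain can appear to lack a shared one.

It follows that f must be measured. Use Phos-tag gels of cold, unboiled lysates, taking f = shifted/(shifted + unshifted).

It also follows that T should vary. Raising it may lift weak sites above threshold in one strain but raise background in the other. Therefore, run both strains in replicate at low and roughly fourfold higher inducer, measuring f and T each time. Under identical thresholds, the shared set is (A low or A high) and (B low or B high).

Finally, a peak count mixes both pools' contributions and cannot report activity. Compare individual enrichments against f, with promoter and non-promoter sites separated. Even absence at both doses may reflect phosphorylation.

Experience across labs is mixed, so check this model by repeating ChIP-seq without the kinase in the more phosphorylated strain.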